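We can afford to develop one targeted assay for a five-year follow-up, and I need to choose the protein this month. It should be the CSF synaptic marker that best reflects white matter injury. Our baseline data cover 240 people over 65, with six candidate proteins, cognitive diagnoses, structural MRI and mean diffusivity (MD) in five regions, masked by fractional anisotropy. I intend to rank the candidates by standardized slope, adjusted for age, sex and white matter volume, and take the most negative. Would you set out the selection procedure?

Your ranking could reward whichever protein is most sensitive to ventricle size. Bigger ventricles may dilute a protein, and they may also inflate MD, because CSF diffusivity is roughly fourfold that of white matter and even slight mixing within a voxel counts. Both push toward the negative slope you are selecting for. Anisotropy masking and adjustment for white matter volume do not exclude this, so rank only after the following steps.

1. Extract total ventricular volume and intracranial volume from each structural scan, and inspect the segmentations.

2. Regress ventricular volume on intracranial volume. Divide the residuals by their standard deviation to obtain V, which expresses ventricular size relative to head size.

3. Plot V against all six proteins and all five MD measures. Be most wary where protein falls and MD rises with V.

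4. For each of the thirty pairs, fit your planned model, then refit with V added, on exactly the same people. This step matters most, because candidates may differ in sensitivity and change places.

5. Record both coefficients with confidence intervals, and calculate attenuation as 1 − (slope with V / slope without V). This ratio is unstable when the starting slope is near zero. Do not discard a candidate merely for losing significance.

6. Repeat after excluding cognitively impaired participants, to see whether they carry the association.

7. Favor a protein whose slope stays sizable and reasonably precise with V included. If all shrink substantially, tell your team that these data cannot separate any candidate's association from ventricular enlargement.

Evidence for this check is limited and cross-sectional, so assume no protein is immune. Enlargement also reflects true neurodegeneration, which means adjustment could penalize a useful marker. Before spending the money on a close call, try eroded masks to examine contamination and reference-protein normalization to examine dilution. Keep structural imaging in the follow-up so that you can repeat the check.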